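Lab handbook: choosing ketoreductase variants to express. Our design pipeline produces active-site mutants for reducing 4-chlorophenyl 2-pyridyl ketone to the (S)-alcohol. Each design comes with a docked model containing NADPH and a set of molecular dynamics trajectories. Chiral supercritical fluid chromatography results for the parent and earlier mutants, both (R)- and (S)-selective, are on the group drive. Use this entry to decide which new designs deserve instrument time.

Most people first count frames with each ketone face poised for hydride attack. With aryl rings on the reacting carbon, this may do no better than guessing, since decisive crowding and conjugation can develop closer in than classical simulations reach. The evidence comes from epoxide hydrolysis, so step 4 is essential.

1. Keep designs with poor counts, because they may be winners.
2. Cut out 300–350 atoms covering ketone, nicotinamide, catalytic residues and pocket walls, which supply the clashes. Protonate according to mechanism, cap with hydrogens and fix selected boundary atoms to preserve the pocket.
3. Optimize the reactant complex and both hydride-transfer transition states with B3LYP-D3(BJ)/6-31G(d,p), because their gap sets selectivity. Add zero-point and SMD (dielectric 4) corrections from that level to 6-311+G(2d,2p) single points.
4. Treat the parent and measured mutants first. They must reverse correctly, and their errors define ties.
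5. Rank by ΔΔE = E(R-forming) − E(S-forming), with ee ≈ tanh(ΔΔE/2RT). Prefer large positive gaps, since errors reach several kJ/mol.
6. Check barriers above the reactant complex, because selective designs can be slow.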